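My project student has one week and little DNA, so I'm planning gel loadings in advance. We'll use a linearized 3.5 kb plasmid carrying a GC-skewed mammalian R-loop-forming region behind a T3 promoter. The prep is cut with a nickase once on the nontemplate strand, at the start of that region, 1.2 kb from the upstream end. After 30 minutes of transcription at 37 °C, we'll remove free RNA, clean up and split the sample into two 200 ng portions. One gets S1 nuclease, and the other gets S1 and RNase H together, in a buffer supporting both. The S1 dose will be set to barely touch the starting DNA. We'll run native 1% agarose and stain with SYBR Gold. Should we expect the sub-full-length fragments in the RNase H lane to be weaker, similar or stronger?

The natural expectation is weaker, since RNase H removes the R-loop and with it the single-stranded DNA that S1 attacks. A native gel shows fragments only when both strands are broken, though, so we need to follow what holds the arms together. Your nick leaves the displaced nontemplate strand as a flap with a free end. S1 alone can digest that flap, but the template stays paired with RNA and largely protected. The arms remain joined by the hybrid and should run near full length.

With RNase H present too, the template loses that protection. Wherever S1 has cut the flap, the released piece is gone and the duplex cannot close. The resulting gap is a much better substrate than the nick against which you set your dose, and cutting it separates the arms. An intact flap may also fold on itself and leave the template exposed. Any flap that does reanneal merely returns its molecule to full length, where it would have run anyway.

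I would plan for stronger fragments in the RNase H lane, with a band near 1.2 kb and a smear at or below 2.3 kb. I'm fairly confident of the direction, though much DNA should remain full length. Keep the 200 ng loads, since SYBR Gold can show a few percent of that, and have your student premix the enzymes to catch short-lived gaps.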